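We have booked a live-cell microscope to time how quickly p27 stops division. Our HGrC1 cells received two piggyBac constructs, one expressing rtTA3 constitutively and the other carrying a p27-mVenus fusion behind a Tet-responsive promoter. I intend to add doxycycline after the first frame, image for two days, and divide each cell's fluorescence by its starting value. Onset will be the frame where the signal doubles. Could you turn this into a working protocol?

First establish whether there will be an onset to film. HGrC1 was immortalized using a Tet-Off system and still makes tTA, which binds the same operators as rtTA3. Without doxycycline, tTA drives your fusion. With it, rtTA3 takes over. Expect fluorescence in the first frame and probably little further gain. Dividing by starting brightness would conceal this, and tetracycline-free serum would leave tTA fully active.

1. Trace your stock's derivation. List every introduced regulator and the promoters controlling the immortalizing genes.

2. Give parental cells a Tet-responsive reporter that lacks rtTA. Strong signal that doxycycline suppresses indicates resident tTA. Use parental cells for any tTA PCR too, since rtTA3 is closely related.

3. Image the engineered cells with and without doxycycline at 0, 24 and 48 hours. Keep the settings fixed and compare background-subtracted intensities with parental autofluorescence. A flat response is a mechanistic prediction that needs testing with your constructs.

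4. Collect RNA from matching wells. Calculate ΔCt as fusion Ct minus reference Ct, and induction as 2^(untreated ΔCt − treated ΔCt). A ratio near one with abundant transcript suggests an already active promoter. Scarce transcript suggests failed delivery or activation, and continuous p27 could also have selected against expressing cells.

5. Measure parental growth with and without doxycycline. If tTA drives the immortalizing genes, the drug could slow division by itself and mimic p27.

6. If tTA is active, move the fusion to a cumate switch or use a tTA-free host. Transient transfection is another option, with less precise timing. Treating the current vector as constitutive, with several clones and identically selected mVenus-only controls, would only address sustained expression.

7. Before filming, confirm that untreated expression in your chosen system is a small fraction of the induced level. Then time division relative to the rise in fluorescence.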